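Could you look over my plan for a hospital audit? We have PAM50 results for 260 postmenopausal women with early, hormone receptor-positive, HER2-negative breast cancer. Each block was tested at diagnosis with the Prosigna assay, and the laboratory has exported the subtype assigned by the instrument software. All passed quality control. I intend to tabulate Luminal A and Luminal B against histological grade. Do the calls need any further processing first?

You can use the calls as issued. Extra processing is worthwhile when an analyst centres expression on medians from a randomly chosen group of tumours. The baseline then changes with each draw, and tumours nearly tied between two centroids can change subtype.

Your results came from Prosigna, which processes each specimen with a locked algorithm and its own standards. No subset of your patients was drawn to make a reference, and one woman's result does not depend on who else entered the audit. There is therefore no variation from reference sampling to remove.

Check that each patient appears once, and decide beforehand how to handle anyone with several tumours. Cross-tabulate subtype against grade, giving counts and proportions with 95% confidence intervals. A chi-squared test for trend will address whether the Luminal B share rises with grade. List non-luminal results and missing grades separately.

In the report, name the assay and explain that the proportions describe the women selected for testing at your hospital.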